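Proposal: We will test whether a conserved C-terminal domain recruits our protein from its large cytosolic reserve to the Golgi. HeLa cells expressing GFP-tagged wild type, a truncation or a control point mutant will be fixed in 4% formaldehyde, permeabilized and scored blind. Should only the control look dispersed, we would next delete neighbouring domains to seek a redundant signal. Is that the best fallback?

Review: The fallback assumes that a processed specimen keeps its living proportions. Preparation can suppress one population's signal and leave another dominant. Muscle in methacrylate resin, for example, can show X-ray peaks from filaments but none from its collagen, although the cause there is unknown.

Here, probable extraction of unbound protein could disguise a severalfold targeting defect, even with the control visibly dispersed. You would then hunt a second signal that needn't exist. Fixation can also abolish real targeting, and laboratories see differing effects, so compare every construct before and after processing.

Make live quantification the next step, ahead of any verdict on the domain. Apply 1 µM BODIPY TR ceramide with BSA for 30 minutes at 37°C, wash, and chase for another 30. From confocal images of 20–30 cells per construct, report background-subtracted GFP in the dye-defined Golgi over whole-cell GFP. Pursue redundancy only if the truncation's share remains close to wild type's.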